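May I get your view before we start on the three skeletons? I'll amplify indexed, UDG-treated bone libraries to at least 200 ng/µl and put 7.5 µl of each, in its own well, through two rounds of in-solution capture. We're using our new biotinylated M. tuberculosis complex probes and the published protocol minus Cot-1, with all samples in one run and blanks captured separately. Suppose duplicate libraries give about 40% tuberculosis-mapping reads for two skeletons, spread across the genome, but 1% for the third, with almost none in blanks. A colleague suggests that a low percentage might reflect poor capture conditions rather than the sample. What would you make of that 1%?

I'll follow the DNA from the bone. Extraction and library preparation lose some molecules, and amplification copies whatever survives, mostly environmental DNA. Each well then receives at least 1.5 µg, so input is ample, though it may contain few distinct tuberculosis fragments.

During hybridisation and washing, targets could be lost or background retained. Could poor conditions explain 1%? The same probes, buffers and run gave 40% across the genome for two skeletons, so capture works. A failed well would have to recur in both duplicates. Omitting Cot-1 could retain extra human repeats, but that is unlikely to create a fortyfold gap, and I could check the human fraction.

Finally, mapping can count reads from soil mycobacteria or reads misassigned from the strong positives. At 1%, these could matter, and separately captured blanks would not reveal transfer between sample wells.

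I would read the 1% as a property of that sample: it has much less recoverable tuberculosis DNA relative to background, and possibly none. I would check deduplicated coverage and index pairs before calling it. Dispersed, complex-specific reads with the correct indexes would support a weak positive, while piles in conserved genes would indicate environmental relatives. Neither outcome calls for redesigning the capture.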